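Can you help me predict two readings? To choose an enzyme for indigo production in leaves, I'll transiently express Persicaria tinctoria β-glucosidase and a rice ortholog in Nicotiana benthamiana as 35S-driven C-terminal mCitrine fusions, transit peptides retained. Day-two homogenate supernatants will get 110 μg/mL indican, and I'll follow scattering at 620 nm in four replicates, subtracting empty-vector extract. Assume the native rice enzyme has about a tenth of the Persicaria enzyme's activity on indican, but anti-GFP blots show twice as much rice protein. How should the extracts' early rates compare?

The Persicaria extract should be roughly five times faster after you subtract the empty-vector reading. The rice extract has twice as much enzyme at a tenth of the activity per molecule, so its relative rate is 2 × 0.1, or about 0.2.

You might wonder whether the fusions preserve the native activity ratio. Both carry the same monomeric tag at the C terminus, leaving the N-terminal transit peptides free for import and cleavage, and nothing here suggests that one would suffer more than the other. The shared tag also makes the blot a fair comparison of full-length protein. Homogenization breaks open the plastids, giving both enzymes access to the same indican concentration, roughly 0.37 mM.

The released indoxyl must oxidize and dimerize before indigo particles form, so expect a short lag, probably longer for rice. Compare the slopes just after that lag, before substrate runs low or particles settle, and treat fivefold as approximate. Persicaria is the better choice despite its lower expression.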